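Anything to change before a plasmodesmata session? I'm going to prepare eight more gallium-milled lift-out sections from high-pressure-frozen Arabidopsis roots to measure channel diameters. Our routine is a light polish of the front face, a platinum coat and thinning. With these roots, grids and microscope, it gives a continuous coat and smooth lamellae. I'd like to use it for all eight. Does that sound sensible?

Yes, go ahead. The deciding detail is that your routine already produces continuous platinum and smooth lamellae with this very material and equipment.

The time to reconsider is when root lift-outs come out with curtains, which are streaks running in the milling direction. Lightly polishing a section with an uncovered top can leave too many of them. Someone in that position should try a platinum cap on top, a 1 nA polish and then a face coat. Experience with that sequence varies between labs, so they should also compare it with sections polished at 1 nA before the cap goes on.

You have no gaps to close or streaks to remove. Whether the sequence owes its benefit to the cap or to the polish and face coat, its purpose is to get the surface you already have. Adding it would cost you stage moves and instrument time.

Look over the TEM overviews as you normally would when picking plasmodesmata, and prepare all eight sections with your existing routine.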